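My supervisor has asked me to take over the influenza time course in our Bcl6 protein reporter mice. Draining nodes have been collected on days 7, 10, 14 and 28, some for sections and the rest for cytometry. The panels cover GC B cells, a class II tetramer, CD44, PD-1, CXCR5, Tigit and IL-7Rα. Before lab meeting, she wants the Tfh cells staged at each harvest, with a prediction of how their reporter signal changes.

The customary move is to label everything PD-1^hi CXCR5^hi and Bcl6-positive as germinal center (GC) Tfh, but that gate is already populated on day 7, before GCs begin. Those cells have much more Bcl6 than naive cells, yet only about as much as the intermediate population.

My prediction is therefore a large rise within the high gate toward day 14. I shouldn't expect a priming peak followed by decay, since dendritic cells induce a middling level and the top level needs B cells. Memory precursors won't dilute it much, as they mostly sit in the lower gates. By day 28 the signal may fall if GCs are waning.

Here is my order of work.

1. I'll establish which harvests have GCs, using GC B cell counts and GL7+ IgD-negative regions in sections.
2. I'll divide tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates, with identical boundaries throughout.
3. I'll take reporter mean fluorescence intensity (MFI). This matters most, because percent positive makes early and mature cells look alike.
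4. I'll compute (high MFI − naive MFI) / (intermediate MFI − naive MFI), expecting roughly 1 before GCs and well above 1 at their peak. Raw MFIs go on the slide too, as the denominator may drift.
5. I'll write "GC-Tfh" only where GCs exist and Bcl6 is clearly above intermediate, then see whether that frequency tracks GC B cells.
6. Once expansion subsides, I'll split the intermediate gate into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. I'll check that Bcl6 ascends from Tigit-negative to Tigit+ to GC-Tfh. Nearly all responders express Tigit on day 7, so it is no help then. About half the intermediate cells should retain it on day 14.

These snapshots won't prove that individual early cells become GC-Tfh. The evidence is also limited, and labs disagree, so I'll treat this run as a pilot and measure our own fold change.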